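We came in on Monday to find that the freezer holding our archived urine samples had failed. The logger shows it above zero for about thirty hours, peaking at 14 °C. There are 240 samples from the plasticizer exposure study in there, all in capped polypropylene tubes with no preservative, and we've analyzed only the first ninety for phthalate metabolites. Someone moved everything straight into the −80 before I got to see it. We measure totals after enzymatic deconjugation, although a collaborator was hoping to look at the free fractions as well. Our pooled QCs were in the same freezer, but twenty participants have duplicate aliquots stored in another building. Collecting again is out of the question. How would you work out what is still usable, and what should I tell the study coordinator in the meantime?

Totals are probably usable, but free fractions are suspect because glucuronides can hydrolyze in thawed urine.

1. Run the twenty duplicates alongside their thawed partners, measuring total and free. Set limits beforehand, such as two thirds within 20% and mean bias under 10% per metabolite.

2. Reanalyze about twenty of the first ninety against their original totals.

3. Use fresh calibrators and independent QCs, since your pools also thawed.

4. Flag leaks, unusual turbidity or high pH, and aliquot during that same thaw.

Tell the coordinator: "The samples were above zero for about thirty hours, peaking at 14 °C, and are refrozen. The ninety existing results stand. We expect the remaining 150 to give usable totals, pending checks. Free measurements may be limited to the twenty backups. Please log a deviation."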